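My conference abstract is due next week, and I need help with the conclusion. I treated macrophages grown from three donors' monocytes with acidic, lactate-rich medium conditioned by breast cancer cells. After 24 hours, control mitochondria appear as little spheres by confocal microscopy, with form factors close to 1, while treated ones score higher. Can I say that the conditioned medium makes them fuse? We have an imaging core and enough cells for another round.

Writing "fusion" could announce the opposite of what happened. Spheres already have the lowest possible form factor, so even budding as they divide can raise it.

Let size decide. Repeat the experiment with all three donors and ask your core for transmission electron microscopy at 24 hours. Record the greatest edge-to-edge length of around 100–150 profiles per group, then compare histograms and donor means. Smaller profiles point to fragmentation, while longer ones with continuous tubules point to elongation.

Until then, write: "Mitochondria became less circular, which may reflect either elongation or fission-associated budding."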